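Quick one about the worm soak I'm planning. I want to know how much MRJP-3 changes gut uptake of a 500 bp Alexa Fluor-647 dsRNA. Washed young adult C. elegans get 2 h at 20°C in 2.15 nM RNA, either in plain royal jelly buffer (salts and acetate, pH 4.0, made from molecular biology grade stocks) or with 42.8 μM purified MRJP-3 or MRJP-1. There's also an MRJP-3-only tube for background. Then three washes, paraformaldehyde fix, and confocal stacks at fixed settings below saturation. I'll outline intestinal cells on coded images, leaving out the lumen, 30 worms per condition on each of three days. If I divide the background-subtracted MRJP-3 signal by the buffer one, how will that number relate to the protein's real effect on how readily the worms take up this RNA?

Fluorescence uptake assays grew up around soluble tracers in cultured cells. They assume that the offered dose stays available, that fixation retains internalised tracer, and that brightness tracks amount. A dilute RNA with a binding protein needs considering on each count.

The dose is only about 0.7 ng/μl, so RNA could be lost in plain buffer while concentrated protein protects it or blocks the tube walls. A spurious twofold enhancement would require losing about half. Clean stocks, washed worms and nuclease-resistant duplex RNA make that much degradation unlikely in two hours. Adsorption is harder to size, but should be modest in low-binding tubes, and MRJP-1 provides a comparison for general carrier effects.

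Formaldehyde fixes protein much better than naked duplex RNA, which could favour retention with MRJP-3. However, the measured RNA is inside cells of intact worms, surrounded by cellular protein, with no permeabilisation step. Differential washout should mainly affect the lumen, which is excluded.

MRJP-3 can also gather RNA into particles, potentially quenching the dye or producing bright luminal deposits that blur into the cells. Alexa Fluor 647 is insensitive to this pH range, and the roughly 20,000-fold protein excess makes close packing of different RNA molecules less likely. Confocal sectioning and outlines set back from the brush border should limit spillover. If particles are swallowed more efficiently, that is part of the protein's real effect.

The ratio should therefore be a reasonable estimate of the fold change in intestinal accumulation of labelled RNA over two hours, with no large bias expected. The buffer signal must be clearly above gut autofluorescence, or the ratio will be unstable. An MRJP-1 result near buffer would support an effect specific to MRJP-3. The number combines ingestion, cell entry and retention, and does not establish that intact RNA reaches the cytosol.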